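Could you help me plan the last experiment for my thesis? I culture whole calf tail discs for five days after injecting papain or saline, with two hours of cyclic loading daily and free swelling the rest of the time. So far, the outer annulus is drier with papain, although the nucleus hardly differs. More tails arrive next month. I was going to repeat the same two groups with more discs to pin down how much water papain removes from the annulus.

Put some of those extra discs into a third group, sampled fresh on the day you dissect. Your saline discs may be taking up water in the outer annulus while the papain discs stay near their starting level. Enlarging the same two groups would only measure that ambiguous gap more precisely.

Start with a pilot comparing fresh and saline-cultured discs. The evidence for control swelling is slim and not every lab sees it, so find out how large it is in your chambers. Use the variability to choose your sample size, and fix a margin for calling two groups equivalent before the main run.

When the tails arrive, randomly divide each one's discs among day 0, saline and papain. Fresh discs from these calves cannot serve as the baseline for your earlier animals. Keep washes identical, and end all cultures at the same stage, such as just before morning loading.

Collect roughly 50 mg apiece from the outer annulus, inner annulus and nucleus. Weigh each straight away, freeze-dry to a stable mass, and compute 100 × (wet − dry)/wet for percent water. Within each region, estimate all three pairwise differences, allowing for calf and using multiplicity-adjusted confidence intervals.

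Then let day 0 decide your wording:

- If papain is below fresh, you have evidence of dehydration.
- If saline is above fresh and the whole papain-versus-fresh interval is inside your margin, say that treated discs did not undergo culture swelling. That does not show a benefit.
- If saline is above fresh and papain is below, give both amounts.

Finally, assay glycosaminoglycan in the dried pieces and saved medium. Your similar nucleus values do not mean the enzyme failed, because water content after free swelling can hide substantial matrix loss. Likewise, the annulus can differ in water without detectable digestion there.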